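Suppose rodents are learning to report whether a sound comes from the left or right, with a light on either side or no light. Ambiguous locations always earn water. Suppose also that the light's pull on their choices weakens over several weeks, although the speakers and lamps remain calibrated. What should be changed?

Could the water be teaching them to compensate? That is the best guess, ahead of altered perception. Always paying for ambiguous trials makes simulated learners move their context-specific criteria, hiding part of the illusion.

With constant perception, simulated learners keep their bias under another rule. Jointly refit all conditions every trial, fixing the no-light perceptual bias at zero. Divide left from right rewards at each condition's estimated perceptual bias, leaving out shared side preference.

Try this against existing rewards on new, matched, counterbalanced cues for around 30 sessions, and keep it if it alone preserves the pull.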